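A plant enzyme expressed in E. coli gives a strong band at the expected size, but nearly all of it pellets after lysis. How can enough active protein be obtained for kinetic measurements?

The protein is probably forming inclusion bodies, and slower expression is the best first fix. Assay the supernatant against an empty vector control now, though. Kinetics often needs less than a milligram, so purifying a faint soluble fraction from a few litres may be enough.

I would work in this order:

1. Confirm that lysis is complete, because unbroken cells also pellet. Check under a microscope, and try lysozyme plus sonication in 50 mM HEPES at pH 7.5, 300 mM NaCl and 10% glycerol.
2. Check the construct. A retained chloroplast or mitochondrial transit peptide commonly makes plant enzymes insoluble. Use TargetP and an alignment with bacterial homologues to choose two or three new start points. For a membrane-associated enzyme, remove any terminal anchor or try extracting with 1% dodecyl maltoside.
3. Grow to an OD600 of about 0.6, cool to 16 to 18 °C, and induce overnight with 0.05 to 0.1 mM IPTG. Supply any required metal or cofactor precursor, since folding may depend on it.
4. If that is insufficient, add a cleavable N-terminal MBP or SUMO tag, or coexpress GroEL and GroES. Use SHuffle cells if you expect disulfides.

Compare conditions in 10 mL cultures, running total and soluble fractions on a gel, and choose by activity per millilitre of culture. Fusions can keep misfolded protein in solution, so the strongest soluble band may not be the best preparation.

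If nothing is active, move to Pichia, insect cells or transient expression in Nicotiana benthamiana, and do so early for a glycosylated enzyme. Refolding is reasonable for a small, simple protein: dissolve washed pellets in 6 M guanidine hydrochloride with DTT, then dilute into a panel of cold buffers to below 0.1 mg/mL.

Before measuring kinetics, remove aggregates by gel filtration and check that rate is proportional to enzyme concentration. Measure cofactor occupancy or titrate active sites if possible, because inactive protein lowers the apparent kcat.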